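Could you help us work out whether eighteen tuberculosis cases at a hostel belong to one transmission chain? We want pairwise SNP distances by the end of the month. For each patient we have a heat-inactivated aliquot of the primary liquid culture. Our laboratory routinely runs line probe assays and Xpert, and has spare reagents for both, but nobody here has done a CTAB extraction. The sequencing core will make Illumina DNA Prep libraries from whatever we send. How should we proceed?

SNP distances come from positions read reliably in both genomes, so a poor library hides differences or removes a patient altogether. Your answer therefore depends first on extraction.

Pilot GenoLyse, the line probe lysis kit. Although its alkali would seem to prevent tagmentation by denaturing DNA, purified extracts can rival CTAB. Leave out Xpert buffer, which can give impressive yields and no usable library.

1. Saline-wash and DNase-treat the cells, then follow the kit, allowing ten minutes at 95°C.
2. Centrifuge for ten minutes at 21,000 × g. To 190 µL of supernatant, add 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol.
3. Chill at −20°C for an hour and centrifuge for ten minutes at 4°C. Wash with 70% ethanol, dry, and take up in 20 µL of water.
4. Purify with one volume of AMPure XP, and confirm that a mycobacterial target of about 600 bp amplifies.

Budget roughly 20-fold median depth per million 150-base reads. Failure rates and variant accuracy are not established, so sequence a known strain and your weakest cultures first. Calculate distances only after checking each genome's mapping and depth.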